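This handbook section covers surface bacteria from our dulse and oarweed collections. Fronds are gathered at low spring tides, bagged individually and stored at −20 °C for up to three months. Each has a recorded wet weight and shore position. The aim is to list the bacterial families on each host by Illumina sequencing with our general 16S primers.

Swabbing followed by a soil kit is customary, but rubbing breaks host cells, whose chloroplast DNA then competes for reads. Separate the bacteria before lysing anything.

1. Cut 1.5–5 g of thawed frond into similar pieces, omitting holdfasts and growth zones to keep samples comparable.
2. Submerge them in sterile phosphate-buffered saline with 1% BFR Peroxyvir. Its detergents and enzymes release cells that buffer alone leaves attached.
3. Shake at 180 rpm and 25 °C for two hours to lift the biofilm.
4. Spin at 300 × g for 15 minutes to sediment algal fragments, and save the liquid.
5. Spin that liquid at 10,000 × g for 10 minutes at 4 °C to collect bacteria.
6. Extract without beads, since bead-beating kits tend to bring more chloroplast DNA. Start with GeneJET Genomic for dulse and QIAamp Fast DNA Stool for oarweed, where inhibitor removal outweighs yield.
7. Sequence triplicates and reagent blanks first, because support covers few species and low yields magnify contamination. Red algae may still lose over a third of reads to chloroplasts.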